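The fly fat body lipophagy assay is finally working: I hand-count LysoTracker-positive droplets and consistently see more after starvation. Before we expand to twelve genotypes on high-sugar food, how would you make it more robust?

The biggest gain will come from blinded, automated scoring with the animal as your replicate. Segment droplets in Fiji or Cellpose, check against about twenty hand-counted images, then freeze the settings. Report the fraction of droplets that are LysoTracker-positive, along with droplet size and total lysosomal area. High sugar enlarges droplets and starvation expands lysosomes, so chance contacts will change. Rotating one channel by 90 degrees within a tissue-filled crop estimates that overlap.

Assuming you use larvae, match them by developmental stage, because high sugar delays growth by days. Seed 30 to 50 per vial and take feeding early third instars, before developmental autophagy begins. Pilot your control on both diets first, as the starvation response may shift.

I'd start with eight to ten animals per condition across three independent crosses, imaging the same region at a fixed time after staining. Split the genotypes into manageable batches, each with fed and starved animals and the same background-matched control. Test the genotype by starvation interaction, including batch in the model.

LysoTracker alone doesn't establish lipophagy, so check that Atg1 or Atg5 knockdown blunts the response, and confirm hits with mCherry-Atg8a around droplets in z-stacks. It also misses poorly acidified lysosomes, which heavy lipid delivery may produce, though that is uncertain in flies. If a diet or genotype scores low, count droplets enclosed by Lamp1 staining before concluding that delivery fell. If you currently starve on 20% sucrose, remember that this withdraws amino acids while still supplying sugar. PBS or plain agar is better for testing full starvation.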